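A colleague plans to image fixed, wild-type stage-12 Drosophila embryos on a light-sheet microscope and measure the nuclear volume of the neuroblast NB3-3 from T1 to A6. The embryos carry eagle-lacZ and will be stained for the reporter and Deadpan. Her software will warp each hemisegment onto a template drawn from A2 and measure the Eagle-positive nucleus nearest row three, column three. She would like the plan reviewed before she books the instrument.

Registering to one template assumes that every segment contains the same cells, and here that assumption fails. At stage 12, an abdominal hemisegment has four Eagle-positive neuroblasts and a thoracic one has five. The extra cell sits at row three, column three, with thoracic NB3-3 one place further from the midline. Her software would measure NB3-3 in the abdomen and a different stem cell in the thorax, so any difference between the two would look like regional variation in one cell. Sharper images cannot fix this, because both neighbours express Eagle.

She should add an Msh stain and assign identities before warping. Among the Eagle-positive, Deadpan-positive cells, she should first set aside NB6-4 and NB7-3 at the rear. The remaining Msh-negative cell is NB3-3. Its medial, Msh-positive neighbour in the thorax is the extra cell, while the Msh-positive one lateral to it is NB2-4.

She can test the software by comparing its picks in T3 and A1 of one embryo. Msh in the T3 pick alone shows a mismatch. I recommend booking the microscope once Msh is in the panel.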